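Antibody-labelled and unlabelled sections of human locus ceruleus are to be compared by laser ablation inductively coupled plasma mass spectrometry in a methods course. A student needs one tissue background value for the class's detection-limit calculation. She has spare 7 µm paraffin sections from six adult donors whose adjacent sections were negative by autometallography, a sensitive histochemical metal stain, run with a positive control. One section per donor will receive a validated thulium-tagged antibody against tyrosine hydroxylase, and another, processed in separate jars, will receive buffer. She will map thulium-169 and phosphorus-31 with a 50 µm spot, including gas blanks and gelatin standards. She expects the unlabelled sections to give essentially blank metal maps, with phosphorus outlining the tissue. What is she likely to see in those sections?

If the unlabelled sections really are blank, she should see thulium near the gas background and phosphorus tracing the tissue. So what could put counts there without any antibody? My first thought is neuromelanin, because locus ceruleus neurons accumulate metals in that pigment for decades. The negative autometallography doesn't settle this, even with its positive control, since the stain detects only certain metals in certain chemical forms. These sections could still hold plenty of iron or copper.

But look at what she's measuring. Her only metal channel is mass 169, where iron, copper and mercury don't appear. Thulium has no known role in human biology, and ordinary exposure is tiny. Even if the pigment concentrated it somewhat, a 50 µm spot through a 7 µm section samples only about 14 nanograms of tissue. A generous nanogram per gram would supply roughly 50,000 atoms, of which only a small fraction would be counted.

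Could something else pass for thulium? Europium-153 oxide has the right mass, but that's a small fraction of another very scarce element. Gadolinium from MRI contrast is plausible in an adult donor, but its main oxides fall at 171 and above, and reaching 169 takes a rare isotope or a poorly formed molecular ion. Stray antibody would give real thulium, but the separate jars close the obvious route for that.

Then there's the outline. Paraffin processing strips out much of the lipid and soluble phosphate, but nucleic acids and protein-bound phosphate remain, so phosphorus should still show the tissue. That also distinguishes a true blank from a failure to ablate, while the gelatin standards show that the instrument can detect thulium.

So she's likely to see what she expects: sparse thulium counts at or near the gas blank, within a tissue outline drawn by phosphorus. She should go ahead as planned and use these sections for the class's thulium background.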